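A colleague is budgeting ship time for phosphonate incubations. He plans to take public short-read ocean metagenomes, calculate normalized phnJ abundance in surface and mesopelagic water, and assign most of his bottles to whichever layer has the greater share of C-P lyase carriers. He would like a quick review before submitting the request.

A quick phnJ ranking could commit the bottles to a layer that another required subunit would rank last. In globally pooled short reads, phnJ rises with depth while phnI falls, and at the surface phnJ is often about tenfold higher. Which gene tracks the real carriers is unsettled.

He should count phnI, phnJ and phnM, correct for length, copy number and housekeeping abundance, and compare levels, taxa and depth trends. If they agree, he can favour that layer. If not, he should show all three estimates and split the bottles between depths.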